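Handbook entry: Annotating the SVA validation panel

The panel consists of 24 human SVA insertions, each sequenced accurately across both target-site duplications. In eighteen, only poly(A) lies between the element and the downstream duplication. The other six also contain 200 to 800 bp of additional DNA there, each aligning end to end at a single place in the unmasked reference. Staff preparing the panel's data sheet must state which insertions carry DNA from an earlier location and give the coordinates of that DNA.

Use the standard length filter and unique-hit mapping for this panel. Those rules undercount 3′ transductions when extra segments are very short, sometimes just 9 bp or so of a parent's target-site duplication (TSD), or when sibling insertions in the reference produce several hits. Here every extra segment is at least 200 bp long and has one match, so neither rule can discard anything.

1. Align each insertion to its subfamily consensus and mark where the SVA ends. This keeps element sequence out of the mapping query.

2. Enter the eighteen insertions with only poly(A) as having no detectable 3′ transduction. They contain no additional bases to compare with a parent's flank, so searching for short matches would add nothing.

3. Extract the six additional segments and trim their tails. The usual 30 bp minimum can stay in the script, since all six clear it comfortably.

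4. Take each segment's single alignment as its origin, noting chromosome, coordinates, strand and reference build. Continue to use unmasked sequence, because transduced DNA often includes repeats. There are no competing loci to choose among, and the end-to-end alignments leave no pieces to place separately.

5. Look upstream of each origin for an SVA, in the references and in the lab's insertion catalog. If one is there, confirm it as the source by locating its TSD within the transduced segment. If none is there, retain the call, because a source can be rare or lost from the population.

6. Compare the six segments with one another. Any that share sequence should point to the same origin, which provides a quick check on bookkeeping.

7. List the six insertions as carrying 3′ transductions, counting each once. State that the total describes this panel, since a validation set need not represent SVA insertions generally.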